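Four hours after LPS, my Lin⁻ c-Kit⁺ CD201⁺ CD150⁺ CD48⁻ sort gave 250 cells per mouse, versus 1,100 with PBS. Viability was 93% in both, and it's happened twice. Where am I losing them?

Most likely they are still in your sample but have dropped out of your CD201 gate. Four hours is short for losing three quarters of the HSCs, but they markedly downregulate CD201 that soon after LPS.

1. Check the gate first. Reanalyze your PBS and LPS files without requiring CD201. More CD201⁻ cells with a stable total point to a phenotype change. Then sort Lin⁻ c-Kit⁺ Sca-1⁺ CD150⁺ CD48⁻ cells from both groups, recording CD201 separately. That gate appears stable at four hours, but this may vary with dose and strain, so overlay Sca-1, c-Kit and CD48 between groups. If c-Kit dims, include the dim cells. If Sca-1 induction lets progenitors in, use CD34 negativity, accepting lower purity.

2. Recovery may fall before the sorter. LPS empties cells from the marrow, so compare absolute counts per femur at each step. If you enrich with CD117 beads, dimmer cells can escape capture. Stain the flow-through, and switch to lineage depletion if they are there.

3. Some cells may have left the marrow, although substantial mobilization usually takes longer. Stain blood and spleen with the relaxed gates. If they are there, the loss is real and you will need more bones or mice.

4. Death is least likely, but 93% overall viability says little about such a rare population. Add annexin V and read it within the HSC gate.

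Start with the reanalysis, since it costs nothing. Next time, process both groups side by side, keep everything cold to limit further marker changes, and save an unenriched aliquot from each mouse. Index sorting will let you check whether cells from the widened gate grow like those from the original one.

If it remains unclear, competitively transplant equal femur fractions of whole marrow, which tests HSC content without relying on markers. If you simply need more cells, add pelvises and spine and pool mice, but fix the gate first, since the 250 that remain CD201⁺ may be a biased, less responsive subset.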